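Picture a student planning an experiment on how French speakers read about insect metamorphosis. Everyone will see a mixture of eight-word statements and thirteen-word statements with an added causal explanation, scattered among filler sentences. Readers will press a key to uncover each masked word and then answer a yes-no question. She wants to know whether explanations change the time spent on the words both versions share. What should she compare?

Her numbers will come from key presses, so they will capture pacing as well as comprehension. In online Czech reading with masked words and typed answers, groups given lengthened sentences spend about a quarter less time on unchanged words than groups given short ones. We can't take that as established for French, mixed lists or yes-no questions. But if her readers also hurry through long sentences, she'll conclude that explanations help when any addition would have done the same.

If neutral additions cost nothing and preserve her question, she should make every experimental sentence thirteen words long. Otherwise, she pilots short against neutrally lengthened statements. Because her study mixes lengths, she counterbalances length within readers, keeping her fillers and questions.

She analyzes shared words, except those ending either version or directly following an insertion. She models log time by length, standardized trial and their interaction, with participant and item random effects and supported slopes.

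If the confidence interval for length excludes anything that matters, she keeps her design. If it doesn't, she first tries length-matched controls within the same experiment.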